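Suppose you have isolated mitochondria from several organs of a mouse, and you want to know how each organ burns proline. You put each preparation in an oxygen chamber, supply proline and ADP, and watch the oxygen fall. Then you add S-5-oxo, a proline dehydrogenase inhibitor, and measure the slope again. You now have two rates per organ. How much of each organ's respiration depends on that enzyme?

Subtracting one rate from the other can mislead you, because this compound's effect depends on the organ. At 10 mM, it slows proline respiration in mouse liver mitochondria yet leaves kidney essentially untouched, although both use the enzyme. So begin with tetrahydro-2-furoic acid, or THFA, which works in both. Hold proline at 5 mM, try 2, 5 and 10 mM THFA, and confirm inhibition with an enzyme assay in each tissue, since the evidence comes from one laboratory. Remember that respiration which resists S-5-oxo may still run through proline dehydrogenase.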